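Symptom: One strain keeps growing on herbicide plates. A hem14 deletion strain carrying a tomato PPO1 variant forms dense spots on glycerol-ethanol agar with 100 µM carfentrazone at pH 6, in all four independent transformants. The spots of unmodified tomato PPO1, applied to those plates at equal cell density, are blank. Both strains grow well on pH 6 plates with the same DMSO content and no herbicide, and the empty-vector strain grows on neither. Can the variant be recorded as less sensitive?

Yes. Score each transformant against its solvent control, compare it with wild type, and record reduced carfentrazone sensitivity in yeast.

Growth becomes misleading when a plate cannot inhibit even the sensitive enzyme inside cells. That happens when the dose is too low, since yeast can require several hundred times the enzyme IC50, or when the pH is wrong for the compound. Carfentrazone loses activity at pH 3, whereas saflufenacil gains it. Some potent inhibitors, including fomesafen, may fail at either pH. All of these problems reveal themselves through a wild-type strain that continues to grow.

Here, wild type is blank on the very same plates and healthy on solvent alone. The herbicide is therefore working at this dose and pH, and the empty vector confirms that growth depends on the introduced PPO. There is no reason to change the medium or run another dose series.

Report the conditions with the result and move the variant on to your usual enzyme or plant tests. The plate concentration does not predict what field rate a plant would survive.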